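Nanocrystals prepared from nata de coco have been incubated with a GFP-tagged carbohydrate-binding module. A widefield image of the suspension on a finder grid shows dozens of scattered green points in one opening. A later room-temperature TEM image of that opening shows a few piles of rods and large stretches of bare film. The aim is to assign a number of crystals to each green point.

A quick overlay would call the points over bare film false signals and those over piles aggregates. Both readings could be wrong, because the grid dried between exposures.

Write each crystal's final position as q = T(p) + u, where p is its wet position, T converts between microscope coordinates, and u is its displacement during drying. Landmarks determine T, but u differs for every crystal and cannot be recovered from them. It must therefore be made small physically.

Drying before fluorescence would remove u but largely extinguish GFP. Starting with TEM would damage the specimen. What remains is a medium that restrains crystals, preserves fluorescence and transmits electrons. A thin layer of 1% gelatin meets all three conditions.

To obtain it, combine equal masses of 2% gelatin and 0.002 mg/mL labeled crystals. Incubate for 15 minutes at 45 °C, cool to room temperature, and blot a 5 µL drop after 2 minutes on a fresh grid. Map fluorescence without delay, then dry for TEM, avoiding any rewetting.

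Residual u has not been quantified, so count rods only where neighboring points keep their pattern.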